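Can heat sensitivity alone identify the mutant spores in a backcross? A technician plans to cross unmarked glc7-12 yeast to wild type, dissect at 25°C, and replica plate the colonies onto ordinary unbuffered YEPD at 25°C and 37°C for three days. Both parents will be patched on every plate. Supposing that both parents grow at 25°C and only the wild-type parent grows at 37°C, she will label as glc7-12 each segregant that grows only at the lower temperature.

A heterozygous diploid passes glc7-12 to two spores in each tetrad and the wild-type allele to the other two. Growth reveals which allele a spore received whenever the test plate stops one genotype and supports the other.

That requirement depends on medium as well as temperature. On YEPD buffered to pH 5, glc7-12 grows at 37°C, so carriers could be mistaken for wild type. Her plates are unbuffered, however, and the mutant parent's failure beside a growing wild-type parent shows directly that they are not suppressing the allele.

The scoring rule follows from those controls. Growth at 25°C establishes that a segregant is viable and was transferred. Failure at 37°C then matches the mutant parent, while growth matches the wild-type parent. Since one locus is being followed, complete tetrads should give two colonies of each kind, which provides the usual check on scoring.

She should score the backcross as planned and save the heat-sensitive segregants from the 25°C plates as glc7-12.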